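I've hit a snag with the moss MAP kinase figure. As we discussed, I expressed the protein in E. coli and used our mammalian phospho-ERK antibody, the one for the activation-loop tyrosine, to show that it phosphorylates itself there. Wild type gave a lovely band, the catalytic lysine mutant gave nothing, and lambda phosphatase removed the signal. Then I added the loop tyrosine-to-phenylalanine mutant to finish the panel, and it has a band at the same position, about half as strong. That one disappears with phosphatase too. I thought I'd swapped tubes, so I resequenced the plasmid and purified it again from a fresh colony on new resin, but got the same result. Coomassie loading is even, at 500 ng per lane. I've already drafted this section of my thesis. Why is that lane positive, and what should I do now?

My best bet is that the antibody is recognising another phosphorylated residue. Your controls show that the signal needs kinase activity and phosphate, but don't identify the site, because the lysine mutation and phosphatase affect every site at once. The repeat prep makes a mix-up very unlikely. The first candidate is the neighbouring loop threonine, especially if the antibody was raised against doubly phosphorylated ERK, so check the datasheet. The other is a tyrosine elsewhere, including in the tag or linker. Kinases often autophosphorylate extra sites in E. coli, and 500 ng is enough to make weak cross-reactivity look convincing.

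First, run 5, 15, 50 and 150 ng of wild type and Y-to-F, with the lysine mutant as the negative control. Your wild-type band may be saturated, so "half as strong" could really be a few percent. Even in the linear range, don't subtract Y-to-F from wild type to estimate the loop tyrosine's share, since the mutation can also change kinase activity. Probe a duplicate with a general phosphotyrosine antibody, blocking in BSA. If wild type is positive and Y-to-F is blank, that supports loop tyrosine phosphorylation and points to threonine cross-reactivity. If both are positive, another tyrosine is phosphorylated. A tyrosine-specific phosphatase such as PTP1B gives a useful cross-check, since a phosphothreonine signal should survive it.

Meanwhile, make the loop T-to-A and the double mutant. Loss of the band in the double would fit the threonine explanation, but loop mutations can also reduce activity, so compare them on myelin basic protein. The most direct answer is LC-MS/MS on wild type and Y-to-F. Tell the facility that you need to distinguish two sites just two residues apart, and ask them to search the whole construct.

Your conclusion may well survive, but this blot alone can't assign the site. For now, write that the protein autophosphorylates, as detected by a phospho-ERK antibody that does not identify the residue, and keep the Y-to-F lane in the figure. Name the tyrosine once the follow-up supports it.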